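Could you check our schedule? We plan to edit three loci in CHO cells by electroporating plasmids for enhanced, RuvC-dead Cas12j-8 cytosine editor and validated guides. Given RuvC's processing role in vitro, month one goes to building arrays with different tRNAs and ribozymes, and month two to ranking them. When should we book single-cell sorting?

Your date depends on optimising a workaround for a problem seen outside cells. A minimal reaction can't show what the rest of a cell makes possible, and ranking workarounds never reveals whether any was needed. You could spend two months choosing among separators that contribute nothing.

In HEK293T, this editor modifies three sites from a plain repeat-spacer array about as well as from single guides, and editing reportedly persists without a 3′ ribozyme. With the mechanism unknown, CHO needs its own test.

Put that test first. Clone three repeat-spacer units between U6 and the terminator, and compare them with the single guides, separate and mixed, at constant editor and total guide DNA. Book sorting provisionally for just afterwards. Keep the booking if the array matches the mixture, and start on processing elements only if it alone trails.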